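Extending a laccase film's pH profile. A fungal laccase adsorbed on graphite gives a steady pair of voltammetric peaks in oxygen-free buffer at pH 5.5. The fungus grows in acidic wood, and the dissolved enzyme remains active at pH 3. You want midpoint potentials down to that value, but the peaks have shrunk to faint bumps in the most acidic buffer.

Do not fit the bumps, and expect that this film may be finished. A protein that tolerates acid in solution can be permanently inactivated by the same pH on an electrode.

Collect essential data at pH 5.5 on a new film. Then descend in small steps, using a fresh film for each pH and returning each to 5.5. Divide its final baseline-subtracted peak area by its initial area. Compare that recovery with a control given identical buffer swaps at 5.5. Your usable range ends where recovery falls clearly below the control's. Discard unrecovered films, and repeat the test if you change surfaces.

To locate the failure, check the dissolved enzyme at the damaging pH by circular dichroism and visible absorption. Repeat the voltammetry under a dialysis membrane to prevent escape, and add salt to test for reversible electrostatic effects. Persistent loss with intact solution spectra implicates the surface.

The enzyme may have changed shape while still adsorbed. Evidence for that mechanism is limited, so check by surface infrared spectroscopy, remembering that reorientation also shifts bands.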